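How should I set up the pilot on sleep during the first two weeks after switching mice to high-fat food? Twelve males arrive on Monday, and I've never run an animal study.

I'd record baseline EEG/EMG (brain and muscle activity) in all twelve, then switch six to high-fat food and keep six as controls. Before Monday, confirm that your approved animal protocol covers you, the diet, implant surgery and single housing, book handling training, and ask a sleep lab or core to help with implants and scoring.

- Allow one week to settle on a 12:12 light cycle, feeding everyone a matched purified 10% fat diet, since chow differs in much more than fat.
- Have the electrodes implanted and allow 10 to 14 days of recovery.
- Give them another week singly housed in the recording cages, with nesting material, while you test the equipment.
- Record three baseline days, then randomize within weight-matched pairs, mixing groups across shelves.
- Switch food just before lights-off, usually to 60% of calories from fat, give controls fresh food too, and record for 14 days.

Infrared beams are easier, but counting 40 seconds of stillness as sleep can miss the extra sleep of fat-fed mice, and a new diet can increase sleep without reducing movement. If beams are all you have, report locomotor activity and leave the sleep question open. Piezoelectric cages or video would need checking against EEG on both diets.

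Check the mice daily. Weigh them and replace food twice weekly at a fixed time, since high-fat pellets crumble and spoil. Confirm that the high-fat group is gaining, as tethers in sparsely bedded cages may prevent it. Cage changes disrupt sleep, so keep them away from baseline and the switch.

Make change from baseline in dark-phase sleep your main outcome. Six per group will reveal only large effects, but will help you size the full study.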